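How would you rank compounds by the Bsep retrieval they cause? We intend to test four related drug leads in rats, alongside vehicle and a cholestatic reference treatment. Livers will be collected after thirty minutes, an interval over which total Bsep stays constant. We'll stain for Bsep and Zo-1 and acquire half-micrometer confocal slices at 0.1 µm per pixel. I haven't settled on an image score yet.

People will ask whether you can tell relocation from reduced expression, but constant total Bsep answers that. I would think instead about taking a very shallow view of an object that is part solid and part void. Signal from its interior rises and falls with whichever part is in view, and that adds noise unrelated to treatment. Rankings suffer especially, because neighbors on a list may differ only slightly.

The solid here is microvilli and the void is the bile space. Scores built on the canalicular interior understate differences, probably because a view of bile space mimics Bsep loss. Distinct leads could appear tied, and a mildly active one could look clean.

Score the tight-junction signal against adjacent cytoplasm, with the interior excluded. Draw perpendicular profiles across unbranched canaliculi and, without looking at Bsep, keep those with two well-separated Zo-1 peaks whose heights agree within 15%. Define M as 0.5 µm around each peak, N as the following 0.5 µm outward, and F as a 1 µm band deeper in the hepatocyte, pooling both sides. Check that vehicle animals agree and that the reference treatment lowers M/(N + F). Then rank the leads on per-animal values, with the lowest ratio indicating the most retrieval.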